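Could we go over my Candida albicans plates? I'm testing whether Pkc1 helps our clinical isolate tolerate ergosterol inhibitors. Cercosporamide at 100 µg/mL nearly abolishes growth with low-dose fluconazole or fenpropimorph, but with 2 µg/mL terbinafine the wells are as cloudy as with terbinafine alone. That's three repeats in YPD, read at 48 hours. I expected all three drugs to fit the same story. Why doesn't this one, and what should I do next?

My best bet is a false negative from the cercosporamide. Your other two combinations show that it's active, but it's a poor partner for terbinafine and can even protect hypersensitive mutants from it. The compounds probably interact in a way that inactivates terbinafine, though that mechanism is unproven. Pkc1 does support terbinafine tolerance in C. albicans, so all three drugs may still fit your story.

Switch to staurosporine for this drug. Titrate it alone in twofold steps from about 5 to 1,000 ng/mL and take the highest dose that leaves about 90% of growth. Then run twofold terbinafine dilutions from 0.25 to 32 µg/mL alone, with that dose, and with 100 µg/mL cercosporamide, using about 1,000 cells per well and matched DMSO. Include each inhibitor alone, solvent controls, cell-free drug blanks and fluconazole with each inhibitor, with SC5314 alongside.

To rule out precipitation or a weak stock, make the terbinafine fresh in DMSO, do the serial dilutions in DMSO, and check for crystals after adding medium. Measure OD600 at 16 and 24 hours too, in case slowed cultures catch up. After 48 hours at 30°C, compare MIC80 values and spot 3 µL from each well onto drug-free YPD to check survival.

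Sensitization with only staurosporine points to the cercosporamide pairing, especially if cercosporamide improves growth at inhibitory terbinafine doses. If both work only at higher terbinafine doses, you were underdosing.

If staurosporine enhances fluconazole but not partly inhibitory terbinafine, the difference may be real in your isolate. Test that by deleting or repressing PKC1, which is worthwhile anyway because staurosporine hits many other kinases.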